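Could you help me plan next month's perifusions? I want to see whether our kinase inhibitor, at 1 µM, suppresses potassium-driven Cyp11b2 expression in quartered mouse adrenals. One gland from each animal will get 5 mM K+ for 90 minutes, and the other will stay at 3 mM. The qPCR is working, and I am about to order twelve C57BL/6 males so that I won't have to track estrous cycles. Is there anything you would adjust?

Change the order to eight-week-old females. Your stimulus roughly doubles Cyp11b2 in female fragments, but expect no detectable rise in male tissue, so even an excellent inhibitor would look inactive. That outweighs estrous variation.

Feed a diet below 0.02% potassium overnight, which is part of the working protocol but of untested necessity. Before using any inhibitor, confirm with vehicle that the stimulated gland's normalized Ct falls about one cycle below its partner's.

The evidence on males is sparse. If you need them, first test their induction beside females and analyze them separately.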